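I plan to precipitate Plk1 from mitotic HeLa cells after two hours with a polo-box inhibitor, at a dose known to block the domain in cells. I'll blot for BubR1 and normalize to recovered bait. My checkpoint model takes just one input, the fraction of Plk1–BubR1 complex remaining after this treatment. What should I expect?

Uneven bead recovery is the usual worry, but normalizing to bait covers that. More interesting is that your drug could move one measurement through two linked processes, which misleads anyone who assigns the total to just one. Aminooxyacetate, meant to stop bacterial sulfide production, can increase its release, probably by also inhibiting enzymes that consume it.

With Plk1 inhibitors, BubR1 recovery can fall by a third to over half without competition, even with nocodazole and okadaic acid, probably through weakened priming by Cdk1. Reports are mixed, so if you ever claim direct blockade, check it with phosphorylated, self-primed PBIP1 and a compound-resistant bait.

Your model, however, asks only how much complex remains. A complex lost through failed priming is just as absent as one lost through competition, and both belong in your number. Expect less BubR1, run the experiment as planned, and enter the treated BubR1-to-bait ratio divided by the vehicle ratio.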